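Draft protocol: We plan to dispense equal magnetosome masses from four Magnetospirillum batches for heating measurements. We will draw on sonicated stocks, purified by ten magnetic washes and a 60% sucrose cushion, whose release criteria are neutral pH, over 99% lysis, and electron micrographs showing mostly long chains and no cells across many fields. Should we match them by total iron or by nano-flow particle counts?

Comments: An elemental assay counts its element wherever it sits, so it exaggerates the target if another carrier is present. For magnetosomes, the suspected carrier is the intact cell, which can pass through both purification stages and may hold only 25–45% of its iron as magnetite. With 90% lysis, the reading could be roughly 25–45% high, flattering the worst-lysed batch.

This requires surviving cells, however, and these stocks are almost completely lysed, with none seen in the product. Even at 99% lysis, the calculated excess is no more than about 4%. Iron is therefore a reasonable measure of mass, whereas nano-flow cytometry would count a chain of any length as one particle.

1. Resuspend each stock and digest an aliquot.
2. Measure total iron against standards.
3. Dispense equal amounts of iron.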